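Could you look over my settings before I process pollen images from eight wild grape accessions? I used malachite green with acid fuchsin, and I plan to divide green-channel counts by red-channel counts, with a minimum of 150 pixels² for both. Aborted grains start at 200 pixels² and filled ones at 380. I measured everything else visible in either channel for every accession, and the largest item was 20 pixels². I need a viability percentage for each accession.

Run it as planned. A common minimum causes trouble when viable grains carry stained blobs big enough to pass it, because those are counted in green without adding to red. Green then needs a higher cutoff of its own. Your largest non-grain object is only 20 pixels², so 150 already excludes everything unwanted while keeping every aborted grain.

Separate touching grains with a watershed, count around 1,000 per sample, and take 100 × total green / total red. Finish with your ordinary spot check against hand counts in each accession.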